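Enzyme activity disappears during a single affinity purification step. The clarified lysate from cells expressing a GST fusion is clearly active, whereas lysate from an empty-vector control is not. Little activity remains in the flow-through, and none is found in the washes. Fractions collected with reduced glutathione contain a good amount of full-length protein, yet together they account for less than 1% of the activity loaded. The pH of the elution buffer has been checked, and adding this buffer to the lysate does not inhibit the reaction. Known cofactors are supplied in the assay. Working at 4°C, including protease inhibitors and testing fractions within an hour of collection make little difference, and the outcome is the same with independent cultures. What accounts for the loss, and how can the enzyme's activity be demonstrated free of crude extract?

Two explanations fit well. The enzyme may be active on the resin but lose activity on release, perhaps because immobilisation stabilises it. Alternatively, the column separates it from something in the host extract that it needs, such as a partner protein, an RNA, a lipid or an unrecognised small cofactor. The fusion then ends up in the eluate and its helper in the flow-through, so neither works alone. Empty-vector lysate would be inactive because it contains only the helper.

1. Bind fresh lysate, wash the resin into assay buffer and add substrate directly, keeping the beads suspended. Do this promptly, since bound enzyme can decay even at 4°C. Compare with eluate from the same batch at matched protein amounts, and with GST-only or catalytic mutant beads. Active beads with blank controls demonstrate the activity free of crude extract, though they are poorly suited to kinetics.

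2. Assay the resin after elution too. Active resin afterwards means the functional enzyme stayed bound, while activity only beforehand points to loss during elution. In either case, use the washed beads directly. For soluble enzyme, try tag cleavage or another tag or host, checking that activity survives release.

3. Alongside, mix the eluate with flow-through in their original proportions, and assay this beside each alone and the starting lysate. Also try adding the washes and empty-vector lysate. Restored activity shows that the purified enzyme is competent. Include a BSA control, since dilute enzymes sometimes need only a carrier protein.

4. If mixing restores activity, characterise the helper by treating empty-vector lysate before adding it back. Something that survives boiling and passes a 3 kDa filter is probably a metal or metabolite. Retention and protease sensitivity indicate a protein, RNase sensitivity indicates RNA, and rescue by an organic extract suggests lipid. Inactivate the protease before adding your enzyme.

5. Identify it by testing likely candidates, or fractionate that lysate by ion exchange and gel filtration, following rescue of the eluate. Analyse the active fractions by mass spectrometry. Consider a host enzyme that supplies electrons, converts the substrate into its usable form or completes the detection reaction.

6. Reconstitute the reaction from purified enzyme and the pure helper. Show product formation directly, and show that it disappears when either is omitted or a catalytic mutant is substituted. For a protein partner, co-expression and gentle, low-salt purification may also yield an active complex.

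If the beads are inactive and nothing rescues the eluate, switch to a small tag at the other terminus.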